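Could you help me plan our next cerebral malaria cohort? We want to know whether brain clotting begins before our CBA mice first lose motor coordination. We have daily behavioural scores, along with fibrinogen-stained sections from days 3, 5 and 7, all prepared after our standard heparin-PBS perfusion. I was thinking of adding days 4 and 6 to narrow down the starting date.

The first coagula in this model are mobile and fleeting, whereas perfused sections retain anchored deposits. Your preparation probably clears the early stage, so extra collection days could still give you the wrong order of events.

Spend the cohort on live two-photon imaging, beginning before day 3 and including uninfected mice. Leave out heparin, label fibrinogen fluorescently, and film cortical vessels for 15–45 minutes. Compare the first excess of bright aggregates, including moving ones, with behavioural onset. Evidence for washout is indirect, so check whether those brains look negative after perfusion.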